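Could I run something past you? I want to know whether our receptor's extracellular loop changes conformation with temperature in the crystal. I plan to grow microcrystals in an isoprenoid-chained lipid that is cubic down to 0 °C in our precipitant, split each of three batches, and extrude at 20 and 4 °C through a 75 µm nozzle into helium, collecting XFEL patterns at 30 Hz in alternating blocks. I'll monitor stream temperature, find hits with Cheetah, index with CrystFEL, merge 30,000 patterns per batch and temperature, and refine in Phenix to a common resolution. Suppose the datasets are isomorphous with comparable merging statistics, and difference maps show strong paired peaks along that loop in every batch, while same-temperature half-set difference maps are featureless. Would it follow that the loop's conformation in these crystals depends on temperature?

A difference map responds to anything that systematically changes the measured intensities, so it is worth asking what could produce those peaks if the loop stayed put. Thermal contraction is one candidate, but appreciable cell changes would undermine isomorphism and tend to spread features across the molecule. A general reduction in atomic motion on cooling would give peaks centred on atoms, with surrounding ripples. Neither readily explains strong positive and negative pairs following one loop, which indicate density moving between positions.

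The medium is the next candidate. Monoolein can leave the cubic phase on cooling, changing both the background and the crystals' surroundings, but your lipid remains cubic to 0 °C in the actual precipitant. Extruding into helium avoids the severe evaporative cooling of a vacuum, and you are monitoring the stream temperature. Some drying is possible, but transit is brief, and dehydration sufficient to remodel the loop would probably also alter the cell or diffraction quality.

Radiation damage is unlikely to imitate the result, because femtosecond pulses largely outrun it and normal extrusion at 30 Hz supplies fresh material for each shot. Splitting batches removes growth differences, while alternating blocks guards against beam drift, detector drift and sample ageing. Serial merging noise should appear in the same-temperature half-set maps, which are noisier than the full comparison, so their being featureless while the peaks recur in all three batches is persuasive. Shared model phases could distort real differences somewhat, but should not create reproducible local pairs from unchanged amplitudes.

Cooling might act partly through buffer pH or lipid packing, and lattice contacts might shape the response. Those possibilities concern the mechanism and its relevance in cells, whereas your claim is confined to these crystals.

Given those results, I would be quite confident that the loop's conformation, or its balance of conformations, depends on temperature in these crystals. The risk of an artefact looks low, and I would go ahead as planned.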